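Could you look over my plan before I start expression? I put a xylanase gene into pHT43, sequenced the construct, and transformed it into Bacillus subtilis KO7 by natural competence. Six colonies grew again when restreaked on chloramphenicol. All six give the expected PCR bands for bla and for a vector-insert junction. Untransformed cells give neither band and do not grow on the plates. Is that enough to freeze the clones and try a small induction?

Yes, that is enough to go ahead. Resistance and PCR become misleading when the host chromosome already contains pieces of the vector. This happens in WB800 and WB800N, which carry an integrated pBR322 derivative with bla, the ColE1 origin, and cat sequence. Those strains should give backbone bands before transformation, and an incoming shuttle vector can recombine there to produce resistant cells without free plasmid.

Your host is KO7, whose protease deletions are markerless. It has no such remnants, and your untransformed control behaves accordingly. You can read the results in the usual way, as evidence that the clones carry your plasmid.

1. Grow two or three of the purified clones with chloramphenicol.
2. Freeze a glycerol stock of each before induction.
3. Start fresh selective cultures, split them during exponential growth, and add IPTG to one half.
4. Compare the supernatants by SDS-PAGE and xylanase assay. Include untransformed KO7 grown without antibiotic, since B. subtilis makes xylanase of its own.

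Then use a clone that expresses well to optimize induction and harvest time.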